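Electrical resistance across a blood-brain barrier model grown from mouse stem cells is still low on day three, when many human models have already peaked. The mouse layer tightens in about a week, and nobody knows why it takes longer.

Yeast that have stopped growing also lag unaccountably. They need hours to carry the dye FM4-64 to their digestive vacuole, so the half hour allowed for growing cells leaves it poorly labelled. In each case, a timetable made for faster material hides a real capacity.

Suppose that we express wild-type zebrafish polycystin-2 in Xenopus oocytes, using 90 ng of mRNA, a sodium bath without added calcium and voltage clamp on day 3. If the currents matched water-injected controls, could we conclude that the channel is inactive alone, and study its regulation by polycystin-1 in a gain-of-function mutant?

Three days is a convention from fast-expressing channels, and a flat trace could be the equivalent of the unsealed layer or unlabelled vacuole. It would show only that there was no current yet.

The commonly studied form of polycystin-2 gives nothing detectable from 90 ng at days 3–5, yet conducts measurably at day 7, possibly through slow surface accumulation. Its gain-of-function mutant F604P also misleads, losing inward current with polycystin-1 while wild-type current roughly doubles. For the fish protein, both are suspicions to test.

1. Inject 30, 60, 90 and 120 ng, with spares.
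2. Record on days 5 and 7, and later if negative cells stay healthy.
3. Compare with same-age water controls, looking for current that rises with dose.
4. Test polycystin-1 on wild type before trusting any mutant.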